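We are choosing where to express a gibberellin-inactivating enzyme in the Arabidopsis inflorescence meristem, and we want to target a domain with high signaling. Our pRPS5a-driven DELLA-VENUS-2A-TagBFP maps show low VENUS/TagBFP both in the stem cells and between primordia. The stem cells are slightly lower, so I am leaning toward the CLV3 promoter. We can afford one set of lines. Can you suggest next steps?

Hold the promoter choice until you have imaged a matching nondegradable reporter under identical conditions. Your cassette reads low in the center even without a degron, which could reverse such a close ranking.

Normalize each control meristem to its peripheral median, average the aligned maps, and divide your sensor ratios by that baseline, position by position. Then rank the domains again, with lower values meaning stronger signaling. Central signaling may still be high. Because this correction is unvalidated, seek independent evidence, such as a gibberellin FRET sensor, if the ranking stays close.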